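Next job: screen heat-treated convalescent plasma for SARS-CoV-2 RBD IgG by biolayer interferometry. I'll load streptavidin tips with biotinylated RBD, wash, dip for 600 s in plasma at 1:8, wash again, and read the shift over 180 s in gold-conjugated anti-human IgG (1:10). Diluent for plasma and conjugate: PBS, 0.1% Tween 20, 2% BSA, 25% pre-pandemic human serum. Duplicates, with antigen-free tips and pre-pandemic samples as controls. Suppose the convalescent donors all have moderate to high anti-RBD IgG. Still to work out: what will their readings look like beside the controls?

The 25% human serum is also in the conjugate diluent. That supplies roughly 2–3 mg/mL of human IgG, against a conjugate binding capacity probably in the µg/mL range. Free IgG will saturate the anti-human gold before it reaches the tip.

The blocker is unlikely to mask RBD, so specific IgG should still bind during the plasma dip, and washing will leave it there. However, the 180 s readout needs unoccupied conjugate. Convalescent samples will therefore read near baseline, much like pre-pandemic samples and antigen-free tips, giving false negatives.

Make the conjugate up in PBS/Tween/BSA without human serum, and confirm separation with one known positive and one negative before screening.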